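Even after two chromatography columns, respiratory complex I from the yeast Yarrowia can carry a second enzyme, NDH2. Both consume NADH, so dead mutants seem active, and an enzyme-free blank reveals nothing. Biochemists switch to deamino-NADH, which NDH2 essentially cannot use. When two contributors share a signal, find one that belongs to the target.

**Exercise**

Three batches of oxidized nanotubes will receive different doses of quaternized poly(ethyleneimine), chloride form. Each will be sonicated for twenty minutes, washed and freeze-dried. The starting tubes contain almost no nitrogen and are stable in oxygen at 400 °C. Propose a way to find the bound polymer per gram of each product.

**Solution**

We need one component's share of a mixture. A readout to which both components can contribute will exaggerate that share, especially for the minor one.

Mass loss under oxygen is such a readout, like NADH consumption. Polyamine-coated tubes appear to burn early, probably together with their coating, and a bare-tube blank misses this. Thermogravimetry can therefore report two or three times the real loading. Unlike NDH2, the tubes are no stray contaminant, so further purification cannot help.

Nitrogen supplies the selective signal. Remove all free polymer and nitrogenous solvent, dry thoroughly, and submit each product for CHN analysis with the starting tubes and the chloride polymer itself, since counterions alter nitrogen content. Divide each product's nitrogen percentage minus the tubes' by the polymer's minus the tubes'. Multiply by 1,000 for milligrams of polymer per gram.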